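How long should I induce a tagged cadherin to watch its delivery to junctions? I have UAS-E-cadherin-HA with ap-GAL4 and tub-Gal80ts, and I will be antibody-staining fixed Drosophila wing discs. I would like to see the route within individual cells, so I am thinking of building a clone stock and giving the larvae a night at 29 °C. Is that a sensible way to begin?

Try a two-hour induction before building the stock. A night of synthesis leaves protein of many ages in each cell, even in a clone, so you cannot tell which compartment it entered first. Gal80ts can give useful signal much sooner. With hh-GAL4 and full-length Notch in wing discs, two hours yields isolated stained cells whose protein is still in the endoplasmic reticulum (ER). Nobody should take that timing as established for your driver and cadherin, so find your own starting point as follows.

1. Raise the cross at 18 °C and divide the larvae into three groups. Leave one unshifted, give one two hours at 29 °C, and give one a night at 29 °C.

2. Fix each group straight away. Stain with rat anti-HA 3F10 at 1:500 and anti-Calnexin99 at 1:100.

3. Collect stacks through the full cell height. Protein in the ER can appear as puncta around the nucleus, which you would miss at the junctional plane or might mistake for endosomes without Calnexin.

4. Read the unshifted discs first, and fix any leak before continuing. If all three groups are blank, check the genotype and antibody. If only overnight discs stain, try a longer pulse. If labelled cells merge, try a shorter one.

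5. When you have scattered cells with ER signal, give fresh larvae that pulse and return them to 18 °C. Start with fixations at 0, 1, 2 and 4 hours after the return, and adjust the spacing to what you see.

6. Follow the tag against Calnexin99 or, in separate discs, anti-Golgin84 at 1:100 for the Golgi. Use Rab5-CFP and Rab7-YFP to identify endosomes.

If the pilot gives blank unshifted discs and separate cells with cadherin in the ER, skip the clones and time junctional delivery in those cells.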